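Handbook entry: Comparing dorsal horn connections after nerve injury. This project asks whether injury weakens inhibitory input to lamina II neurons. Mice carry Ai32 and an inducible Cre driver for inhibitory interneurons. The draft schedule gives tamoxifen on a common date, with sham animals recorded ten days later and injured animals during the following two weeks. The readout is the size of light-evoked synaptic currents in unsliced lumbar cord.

The groups differ in time since tamoxifen, which could hide an injury effect.

1. Wait at least three weeks after dosing, because earlier photocurrents may be too small to trigger spikes.
2. Match that interval across groups, because opsin may still be accumulating.
3. Plot labelled cells' photocurrent (−70 mV, 500 ms light) against days since dosing, because the three-week guide comes from a single line.
4. Check spiking at 0.1, 2 and 10 Hz in both groups, and map at a rate both follow, because missed spikes resemble weak synapses.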